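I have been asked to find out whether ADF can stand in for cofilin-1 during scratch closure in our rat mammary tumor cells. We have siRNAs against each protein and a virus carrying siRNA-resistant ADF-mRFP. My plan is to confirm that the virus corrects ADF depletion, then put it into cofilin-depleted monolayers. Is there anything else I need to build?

I need resistant, untagged ADF too. The fusion can correct its own knockdown yet miss a cofilin rescue that untagged ADF achieves, so my first check wouldn't validate a negative result.

I'll run both forms in cofilin-depleted cells beside control, unrescued and cofilin-rescued wells, and compare levels with an ADF antibody. If only untagged ADF rescues, it substitutes at that dose. I'll call the function cofilin-specific only if cofilin rescues while untagged ADF, adequately expressed and able to correct ADF depletion, also fails.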